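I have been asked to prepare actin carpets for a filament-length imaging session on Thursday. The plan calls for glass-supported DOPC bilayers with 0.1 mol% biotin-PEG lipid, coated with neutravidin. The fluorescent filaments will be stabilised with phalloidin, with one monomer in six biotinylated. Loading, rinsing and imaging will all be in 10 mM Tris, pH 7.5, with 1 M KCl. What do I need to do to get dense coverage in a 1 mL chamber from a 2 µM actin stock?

Most people would start by adding dilute filaments in the high-salt buffer as written. Is there any reason for me to do otherwise?

I would change that buffer if the coating were avidin. On avidin-coated bilayers at pH 7.5, biotinylated actin hardly attaches in ten minutes at 1 M KCl, although it packs the surface within minutes at 50 mM. But my coating is neutravidin, which captures these filaments well at both concentrations. The lipid, buffer and pH are also the ones in which that pairing works, so the plan stands.

I'll dilute the stock tenfold, because concentrated additions can leave tangles. After rinsing away spare neutravidin, I'll add about 200 µL through a cut tip and wait ten minutes or so. I'll repeat that until the density stops rising, allowing time for two to five rounds. Then I'll wash with 5–10 mL of the same buffer and take the chamber to the microscope. I'm making up the 1 M KCl buffer for Thursday.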